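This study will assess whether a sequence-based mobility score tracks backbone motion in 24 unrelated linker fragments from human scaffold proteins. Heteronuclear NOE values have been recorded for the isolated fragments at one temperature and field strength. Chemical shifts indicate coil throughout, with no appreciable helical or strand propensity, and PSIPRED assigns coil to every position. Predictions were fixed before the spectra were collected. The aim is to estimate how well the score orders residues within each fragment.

**Rationale.** Correlation can overstate a predictor's skill when the residues span several secondary structure classes. Loops tend to be more mobile than helices and strands, so recognizing the classes is enough to produce agreement. Such data call for a paired comparison against a rule ranking predicted coil above strand above helix. These fragments are entirely coil by both measurement and prediction. The rule would give all residues the same value, and differences between classes cannot explain any agreement. We will therefore use ordinary correlation.

**Primary analysis.** For each fragment, we will calculate Spearman's correlation between the score and the negative of the NOE, since lower NOEs indicate more fast motion. Ties will receive average ranks, and overlapped peaks will be excluded. We will report all coefficients and their median, with a 95% interval obtained by bootstrapping whole fragments.

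**Sensitivity and scope.** Because chain ends are usually especially mobile, we will repeat the calculation without the five residues at each end. Conclusions will apply to the ranking of fast motion in isolated linkers.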